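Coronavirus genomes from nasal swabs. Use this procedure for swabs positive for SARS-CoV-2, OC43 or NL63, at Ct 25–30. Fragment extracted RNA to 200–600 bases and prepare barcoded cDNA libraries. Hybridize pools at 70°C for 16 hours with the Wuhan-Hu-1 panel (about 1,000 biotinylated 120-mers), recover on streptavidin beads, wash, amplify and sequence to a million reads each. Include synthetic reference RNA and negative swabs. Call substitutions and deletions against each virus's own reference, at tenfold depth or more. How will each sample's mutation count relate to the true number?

Capture with this panel was developed for SARS-CoV-2 and relies on targets closely matching the probes. Newer variants might seem at risk, but they differ by well under 1% overall, and 120-mers tolerate several mismatches. Even clustered spike changes or short deletions are usually recovered because fragments of 200–600 bases also reach neighbouring probes. Local dips in depth are possible, but substantial mutation loss is unlikely.

OC43 and NL63 lack that close match. OC43 belongs to a different betacoronavirus subgenus, and NL63 is an alphacoronavirus. Both share only roughly half their nucleotides with SARS-CoV-2, rising to roughly two-thirds in conserved replicase regions, whereas efficient capture needs roughly 80–90% identity. At 70°C, nearly all their fragments will be washed away. At Ct 25–30, nonspecific carryover among a million reads is unlikely to give broad tenfold coverage, and mapping to the correct reference cannot restore lost molecules.

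SARS-CoV-2 counts should therefore be close to the truth, with some gaps in weaker samples. OC43 and NL63 counts will be far too low, often zero, because most positions cannot be called, even while a SARS-CoV-2 synthetic control passes. Those viruses need their own probes or tiled amplicons, with callable genome fraction reported and uncovered positions masked as unknown.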